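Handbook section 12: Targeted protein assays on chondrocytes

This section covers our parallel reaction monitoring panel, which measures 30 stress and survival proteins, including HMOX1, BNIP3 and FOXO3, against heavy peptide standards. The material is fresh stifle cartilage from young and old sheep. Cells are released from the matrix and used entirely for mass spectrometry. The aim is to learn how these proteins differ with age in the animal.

A panel run on cells digested alive would report isolation stress as joint biology, with HMOX1 far too high and FOXO3 too low. Heavy standards cannot correct this. Quick digests with translation inhibitors still allow signaling and degradation.

1. Immediately fix about 1.5 g of fragments in 0.1% paraformaldehyde for 2 hours at 4°C, then wash in PBS. This matters most, because it arrests cells before they can react. Avoid 4%, which may impede digestion and extraction.
2. Free the cells at 37°C with 0.1% pronase for 1 hour, then 0.1% type I collagenase overnight with agitation.
3. Strain at 100 µm, pellet, and wash thoroughly to remove digestion medium.
4. Lyse in 5% SDS and prepare tryptic peptides on S-Trap columns, which remove the detergent. Such material supports about 7,000 proteins in discovery runs, but confirm each panel peptide.
5. Before adopting the assay, fix split samples before or after digestion. Early fixation should give much less HMOX1 and retain BNIP3.

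Report values as approximately native, since equivalence to undigested tissue is unproven.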